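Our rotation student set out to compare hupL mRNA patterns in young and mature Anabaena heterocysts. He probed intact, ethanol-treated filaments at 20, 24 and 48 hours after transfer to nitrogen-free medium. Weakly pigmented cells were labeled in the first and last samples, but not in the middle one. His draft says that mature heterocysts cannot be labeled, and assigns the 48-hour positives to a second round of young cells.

He may be discarding the mature cells he wanted. Heterocysts can go blank near 24 hours and become detectable again by 48, probably because the envelope leaks as it ages. He should reclassify the weakly pigmented cells in brightfield, counting those with thick envelopes as mature regardless of signal, and report the labeled fraction in each class. Recovery is thinly documented and may involve only some cells, so he should add intermediate harvests. Before interpreting the gap, he also needs a ribosomal RNA probe for access and a separate hupL measurement.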